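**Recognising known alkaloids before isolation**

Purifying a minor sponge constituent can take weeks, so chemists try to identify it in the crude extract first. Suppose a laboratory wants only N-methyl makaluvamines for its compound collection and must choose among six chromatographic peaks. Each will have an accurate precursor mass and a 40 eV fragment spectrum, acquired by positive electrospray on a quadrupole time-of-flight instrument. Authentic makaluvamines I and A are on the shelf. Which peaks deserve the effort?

Choose by precursor formula together with agreement with a reference spectrum. The tempting shortcut, collecting whatever loses a methyl radical, admits the wrong compounds. Makaluvamine I contains no methyl group, yet in this experiment it eliminates •CH₃ (15.0235 Da), as its N-methyl relatives do, and also CH₄ (16.0313 Da).

First calibrate and determine the mass bias with known compounds. Then record I and its N-methyl relative A under the conditions intended for the extract. Inspect the spectrum of I for m/z 173.058 and 172.051, with enough accuracy to exclude 173.071 and 172.063, which represent departure of NH and •NH₂. Either of the first two confirms that these losses cannot diagnose methylation in your hands.

Next, examine the six precursors. Protonated I lies at 188.0818, while the methylated A and C both lie at 202.0975. Compare each candidate's entire fragment pattern with the reference, leaving the methyl-loss peaks in. Purify the peaks that match an N-methyl compound in both formula and spectrum, and list those supported only by methyl loss as being of undetermined methylation.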